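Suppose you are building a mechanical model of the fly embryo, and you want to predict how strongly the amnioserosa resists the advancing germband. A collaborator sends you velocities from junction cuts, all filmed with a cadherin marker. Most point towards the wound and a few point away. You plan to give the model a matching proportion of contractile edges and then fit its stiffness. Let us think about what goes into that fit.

Those contractile edges may not exist, and your fitted stiffness would inherit the error. These cells overlap, so nuclei often sit under junctions, and striking one is associated with outward motion. We don't know the mechanism, but we can check the association. Ask your collaborator to repeat with nuclei in a second colour, take a stack before firing, and cut both clear of nuclei and over them. Have the damage scored afterwards, blind to direction. Fit only the cuts that spared nuclei, and add contractile edges only if some of those still open.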